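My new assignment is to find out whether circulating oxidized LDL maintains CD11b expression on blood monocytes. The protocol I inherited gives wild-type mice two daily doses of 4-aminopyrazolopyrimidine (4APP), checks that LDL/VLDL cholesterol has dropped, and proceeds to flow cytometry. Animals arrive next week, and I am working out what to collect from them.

I need evidence that oxidized LDL (oxLDL) itself falls. Relative to vehicle, total oxLDL ≈ LDL concentration × oxidation per unit of LDL. 4APP can halve the first term while the second nearly doubles. My monocytes would then see the same exposure, and unchanged CD11b would tell me nothing.

I will collect plasma with EDTA and antioxidants, then blot equal volumes with E06, which binds oxidized phospholipids, and anti-apoB, alongside native and oxidized standards. Success means that E06 per mL falls beyond assay error and vehicle variation. E06/apoB gets its own column because it describes oxidation per particle. As a cross-check, I will isolate LDL by gel filtration, measure hydroperoxides at equal protein, and apply the formula.

If the total holds steady, I will add mice lacking the oxidase Nox2, comparing drug with vehicle within each genotype. Any CD11b change caused by depletion should reverse with added oxLDL, but not with verified native LDL at equal apoB.

Evidence for this offset is thin, so I will pilot these measurements first.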